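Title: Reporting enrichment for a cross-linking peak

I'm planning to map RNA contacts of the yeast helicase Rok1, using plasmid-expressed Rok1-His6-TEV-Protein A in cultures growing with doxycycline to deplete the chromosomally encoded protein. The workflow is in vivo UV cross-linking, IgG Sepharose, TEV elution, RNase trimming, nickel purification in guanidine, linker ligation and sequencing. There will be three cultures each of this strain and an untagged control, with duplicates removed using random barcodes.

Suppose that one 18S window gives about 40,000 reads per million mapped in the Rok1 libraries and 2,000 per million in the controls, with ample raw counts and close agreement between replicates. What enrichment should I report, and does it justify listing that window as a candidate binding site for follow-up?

Dividing 40,000 by 2,000 gives 20, with the window making up 4% of mapped Rok1 reads and 0.2% of control reads. I want to think about whether anything makes that comparison misleading.

Ribosomal RNA is the usual background in these purifications, so an 18S peak deserves a second look. However, the untagged control samples that background through the same steps, the guanidine purification strips away most noncovalently associated RNA, and the barcodes remove PCR inflation. Background would have to favor this window twentyfold, reproducibly and only in the tagged strain, which seems unlikely. Reads per million do measure library share, and an untagged preparation usually yields much less RNA overall, so the ratio is not an absolute measure of recovery. That affects how I label the number without undermining the peak.

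I also wonder whether the tag could impair Rok1 or block some contacts. Rok1 is essential, so sustained growth with the chromosomal product depleted is itself a practical check that the tagged protein works. Local obstruction would more readily remove a contact than create a strong new one. To invalidate this candidate, the tag would have to redirect the protein to a particular wrong site, and nothing here suggests that. A contact within the 18S sequence also fits Rok1's role in small-subunit assembly.

I would report about 20-fold enrichment in normalized read abundance over the untagged control, or a log2 ratio of about 4.3, alongside both reads-per-million values and the replicate spread. That does justify listing the window as a candidate Rok1 binding site. Cross-link-associated deletions or substitutions in the existing reads could then help locate the contact for follow-up.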